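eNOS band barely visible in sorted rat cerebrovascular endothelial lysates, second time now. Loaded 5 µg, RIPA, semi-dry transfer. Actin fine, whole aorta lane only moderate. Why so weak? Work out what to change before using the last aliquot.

My best bet is poor transfer, compounded by the low load. eNOS is about 135 kDa, so it can lag in a semi-dry transfer while actin moves easily. The middling aorta lane fits, although whole aorta is mostly smooth muscle.

I'll test this on aorta or lung first, running duplicate 5, 10 and 20 µg lanes on a 7.5% gel. Half gets my usual transfer, and half goes wet onto PVDF overnight at 30 V and 4°C, with 10% methanol and 0.02% SDS. Ponceau on the membranes and Coomassie on the gels will show whether large proteins are staying behind.

If transfer is fine but the band stays weak, detection is next. I'll confirm the antibody recognises rat, use fresh primary at about 1:500 overnight at 4°C, and switch to high-sensitivity ECL.

If the controls become strong, any remaining weakness is in the sample. BSA carried over from the sort could be inflating my protein reading, which would show as a heavy 66 kDa band on the old membranes. Those are also worth reprobing with the better detection. If the sort used Griffonia lectin rather than CD31, I may have collected smooth muscle, which it can label in rat brain arteriole digests. That varies between labs, so I'd check by reprobing for calponin and VE-cadherin, and sort on CD31 next time if calponin dominates.

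The last aliquot waits until 5 µg of control gives a clear band. Then I'll load 15 to 20 µg if I have it, in a narrow well, heated at 70°C for ten minutes. If that fails, I'll pool more rats, wash in protein-free PBS and lyse directly in SDS buffer.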